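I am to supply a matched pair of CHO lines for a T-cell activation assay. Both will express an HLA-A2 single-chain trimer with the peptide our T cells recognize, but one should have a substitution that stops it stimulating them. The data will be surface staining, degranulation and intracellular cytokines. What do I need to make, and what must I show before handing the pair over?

Receptors restricted by HLA-A2 differ in which heavy-chain changes they tolerate. Many lose their response with K66A, yet a hepatitis B E183-specific line keeps responding. I have no K66A data for our cells, so copying that convention could mean handing over an agonist labeled as a negative.

V152E is my better starting bet because it silences that line and an unrelated specificity. Two specificities are a narrow base, so our own cells must decide.

I'll count to 152 from the start of the mature heavy chain and make the change in our cognate construct. After transient transfection, I'll stain total HLA-A2 on the surface and match mutant to wild type. Without that, I couldn't tell an inactive molecule from a scarce one.

Then comes a three-hour coculture, reading CD107a, IFN-γ and TNF. I need activation with wild type and untransfected-level readings with the mutant. Leftover activity sends me to other helix substitutions. Otherwise, I'll make stable clones and hand them over once they show the same contrast.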